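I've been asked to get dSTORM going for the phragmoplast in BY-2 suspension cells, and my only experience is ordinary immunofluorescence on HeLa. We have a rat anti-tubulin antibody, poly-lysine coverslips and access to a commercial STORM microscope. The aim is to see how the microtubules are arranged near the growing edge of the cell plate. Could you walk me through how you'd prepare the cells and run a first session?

Adapt your HeLa protocol by adding a wall digestion, and use inclined illumination, since phragmoplasts lie too deep for TIRF. Cells three days after subculture should offer enough divisions. If not, synchronize with aphidicolin.

Fix for 45 minutes at room temperature in 3.7% formaldehyde and 0.1% glutaraldehyde in 50 mM PIPES, 5 mM EGTA and 2 mM magnesium sulfate, pH 6.9. Digest for 5 to 15 minutes in 1% cellulase, 0.1% pectolyase and 0.4 M mannitol, then settle onto #1.5 poly-lysine coverslips. Give them 15 minutes in 0.5% Triton, quench with fresh 0.1% borohydride and block in 3% BSA. Use primary overnight, then Alexa Fluor 647 anti-rat at 1:500 for two hours. Postfix and add dilute DAPI.

Mount in fresh glucose oxidase and catalase buffer with 50 mM MEA. Check blinking on an interphase cortical array first, then find paired daughter nuclei and focus on the phragmoplast edge nearest the glass. Save a widefield image, drive the dye dark at full power, and collect 30,000 frames at 20 ms, adding 405 nm only as blinking thins. Correct drift afterwards.

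Expect individual microtubules at the edge and merging in denser regions. Patchy staining calls for longer digestion, and haze or overlapping blinks for less secondary, since inclined light also excites out-of-focus dye. Whole roots can need as little as 0.04 to 0.1 µg/ml. That may not carry over to BY-2, so dilute in fivefold steps and check that filaments stay continuous. If depth defeats you, try expansion microscopy.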